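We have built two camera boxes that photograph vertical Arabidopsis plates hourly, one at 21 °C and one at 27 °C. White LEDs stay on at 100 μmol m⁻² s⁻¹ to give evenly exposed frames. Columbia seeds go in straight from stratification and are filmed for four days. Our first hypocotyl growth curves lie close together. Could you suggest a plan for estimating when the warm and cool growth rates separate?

Enlarge the biological difference before fitting curves. Your imaging lamps are also growth lamps, and under bright, uninterrupted light, CRY1 suppresses most of the warm response of newly germinated seedlings. Extra frames cannot restore it.

Choose brightness, warming schedule and photoperiod as a set. I would keep your illumination, hold every plate at 21 °C for four days, then film four more with half at 27 °C. Expect warm hypocotyls to finish three to four times as long. If you must film from germination, use about 10 μmol m⁻² s⁻¹ and longer exposures. Eight-hour days can give roughly threefold lengths in a week at 150, but you would need infrared night imaging.

These settings have limited support, so first try Columbia and *cry1* at several intensities in your boxes. The mutant's percent response should exceed Columbia's now, yet fall below it after dimming or pre-growth.

Then track at least 30 seedlings per group in three independent runs, and compare slopes over successive time windows. The separation time applies only to the regime you used.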